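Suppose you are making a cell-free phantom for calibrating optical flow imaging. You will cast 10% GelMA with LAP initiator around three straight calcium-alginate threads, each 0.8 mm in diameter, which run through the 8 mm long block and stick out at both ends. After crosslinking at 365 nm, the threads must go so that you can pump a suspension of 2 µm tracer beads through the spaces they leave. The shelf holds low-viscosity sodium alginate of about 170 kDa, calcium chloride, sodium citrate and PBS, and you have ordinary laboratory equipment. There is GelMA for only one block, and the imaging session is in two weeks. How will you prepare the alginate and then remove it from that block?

Start with the shape of what has to leave. Each thread is 0.8 mm wide and 8 mm long, so it holds about four microlitres, and both ends are exposed. Citrate takes away the calcium that holds the chains together, leaving a small plug of viscous liquid in an open tube.

Could 170 kDa be too large? It would matter if the alginate were sealed inside and had to diffuse through 10% GelMA, whose mesh would hold back such long chains, although results on this differ between laboratories. Here they can simply flow out of the ends, so shortening them would only weaken the threads you need to handle. Citrate itself is small and can enter through both the ends and the surrounding gel, which should take hours.

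Might citrate damage the block? Photocured GelMA is held together by covalent bonds that need no calcium, and there are no cells to protect from a long soak. Might GelMA seep into the threads and cure there? A little could enter their surfaces, but prompt curing should limit that to a thin skin. Nor should the tracers jam, since the channels are four hundred times wider than the beads.

That leaves calcium meeting phosphate. Surplus calcium chloride carried into PBS can form particles that scatter light, so rinse the threads in water before casting.

I would use the alginate as supplied, dissolving it at 3% in water and extruding it into 100 mM calcium chloride to give your 0.8 mm threads. Harden them for half an hour, rinse, hold them straight, then cast and cure promptly. Soak the block overnight with rocking in 50 mL of 100 mM sodium citrate near pH 7.4, flush each channel gently with fresh citrate, and equilibrate in PBS. As the one check, pump beads through a few days before imaging, leaving time to soak any sluggish channel again. I am confident this will give you three open channels.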